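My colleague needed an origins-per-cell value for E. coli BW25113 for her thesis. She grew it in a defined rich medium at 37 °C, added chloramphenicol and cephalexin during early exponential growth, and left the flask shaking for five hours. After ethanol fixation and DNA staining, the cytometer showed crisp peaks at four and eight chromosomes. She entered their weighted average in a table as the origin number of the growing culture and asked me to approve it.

Repeat the measurement with rifampicin in place of chloramphenicol before reporting an origin number. Meanwhile, relabel the entry "chromosomes per cell after chloramphenicol runout." Provided division was blocked and replication finished, it is an upper bound on origins at drug addition and may be about a quarter too high.

The difficulty is that stopping translation does not immediately stop initiation. Under chloramphenicol, a four-origin cell that was nearly ready to fire can still do so and end up in the eight-chromosome peak. Rifampicin closes that window sooner, probably because it also stops transcription that assists origin firing, although this explanation is unproven. Her crisp peaks offer no reassurance, since late rounds finish just as cleanly as earlier ones. Nor can five hours of incubation undo them.

Not every lab sees the same effect, so the repeat should test it in her medium. She should not simply scale down the old value.

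1. Grow the strain as before and divide the exponential culture in two.
2. Give one half 300 µg/ml rifampicin and the other 200 µg/ml chloramphenicol, adding 36 µg/ml cephalexin to each at the same moment.
3. Shake for about four hours, sampling until both profiles are stable. The chloramphenicol half may take longer to settle.
4. Fix, stain and look for distinct peaks. A qPCR origin-to-terminus ratio near one can settle doubts about completion, though not about prompt arrest.
5. For each half, multiply every chromosome number by its fraction of cells and add the products.
6. Report the rifampicin mean. Divide the chloramphenicol mean by it to estimate the excess, and look for a shift into higher peaks.

Even rifampicin may not arrest initiation instantly. If it gives unresolved peaks, as can happen with overactive DnaA, she should report origin-to-terminus ratios from untreated cells and make no claim about origins per cell.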